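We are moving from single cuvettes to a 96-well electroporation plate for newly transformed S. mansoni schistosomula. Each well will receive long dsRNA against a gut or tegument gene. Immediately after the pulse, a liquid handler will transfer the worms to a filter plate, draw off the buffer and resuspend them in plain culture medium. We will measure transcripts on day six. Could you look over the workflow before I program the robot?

Your filter step removes the dsRNA on which strong knockdown depends. Expect gut transcripts barely to move and tegument transcripts to halve, whereas soaking without a pulse removes more than three quarters of either. Program the robot to dispense worms into medium containing 30 µg/ml dsRNA and leave them for six days. Outcomes vary among labs, so first compare this with your electroporation protocol in two batches, using irrelevant-dsRNA controls and day-six qPCR. If soaking is adequate and no weaker, take the pulse and filtration out of the workflow.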